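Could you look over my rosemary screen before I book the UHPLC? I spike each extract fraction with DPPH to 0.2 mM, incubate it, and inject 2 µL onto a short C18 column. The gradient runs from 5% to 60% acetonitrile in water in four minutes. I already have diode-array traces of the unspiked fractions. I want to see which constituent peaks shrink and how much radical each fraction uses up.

Your radical enters the column in 95% water, and that matters far more than the short run. Under these conditions the separation reduces DPPH to DPPH-H. It could consume your entire spike, or even five times as much, without any help from rosemary.

Spend your first session on the reagent alone. Run 0.5, 1, 1.5, 2, 2.5 and 3 mM DPPH in methanol through your four-minute programme, at 2 µL and with acid-free eluents. Graph the ratio of radical area at 517 nm to DPPH-H area at 330 nm against concentration. Set your spike beyond the point where the graph stops rising, after making sure the detector is still linear. I would pencil in 2.5 mM final, but that figure comes from a different column and injection volume and may not transfer.

Then repeat the incubations with proportionally more extract, alongside a solvent control. Report the percentage fall in radical relative to that control, converting areas to concentrations if you need absolute consumption. Include inactive flavone, whose addition should change neither its own peak nor the radical's.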